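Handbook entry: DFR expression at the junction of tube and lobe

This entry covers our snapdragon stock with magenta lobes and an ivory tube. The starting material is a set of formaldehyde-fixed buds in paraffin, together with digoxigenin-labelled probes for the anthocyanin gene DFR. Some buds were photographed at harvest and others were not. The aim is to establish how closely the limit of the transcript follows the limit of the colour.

The usual first move is to hold the finished in situ against a harvest photograph. That matches a shrunken slice to a curved surface and overlooks a better record, since magenta can last in the section until dewaxing.

1. Keep the unphotographed buds, because they may still carry their pattern. Leave eosin out of new preparations, as it can hide pigment.
2. Section across the junction, mount, dry and view unstained. Look for coloured lobe epidermis, a clear tube and agreement between neighbours. If colour has faded or run, use harvest photographs with traceable landmarks.
3. **Photograph every section with the wax still on.** Use fixed exposure and white balance, log positions, and check each picture, because processing removes the colour.
4. Dewax, hybridize and rephotograph. Run a sense probe so that leftover pigment cannot pass for signal.
5. Superimpose pairs using veins, since using the boundaries would force agreement. Test the fit on other landmarks.
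6. Mark each limit independently and count the cells between them in several buds. Report offsets below the fitting error as unresolved.

Retention has not been quantified, so verify very small offsets against fresh petals.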